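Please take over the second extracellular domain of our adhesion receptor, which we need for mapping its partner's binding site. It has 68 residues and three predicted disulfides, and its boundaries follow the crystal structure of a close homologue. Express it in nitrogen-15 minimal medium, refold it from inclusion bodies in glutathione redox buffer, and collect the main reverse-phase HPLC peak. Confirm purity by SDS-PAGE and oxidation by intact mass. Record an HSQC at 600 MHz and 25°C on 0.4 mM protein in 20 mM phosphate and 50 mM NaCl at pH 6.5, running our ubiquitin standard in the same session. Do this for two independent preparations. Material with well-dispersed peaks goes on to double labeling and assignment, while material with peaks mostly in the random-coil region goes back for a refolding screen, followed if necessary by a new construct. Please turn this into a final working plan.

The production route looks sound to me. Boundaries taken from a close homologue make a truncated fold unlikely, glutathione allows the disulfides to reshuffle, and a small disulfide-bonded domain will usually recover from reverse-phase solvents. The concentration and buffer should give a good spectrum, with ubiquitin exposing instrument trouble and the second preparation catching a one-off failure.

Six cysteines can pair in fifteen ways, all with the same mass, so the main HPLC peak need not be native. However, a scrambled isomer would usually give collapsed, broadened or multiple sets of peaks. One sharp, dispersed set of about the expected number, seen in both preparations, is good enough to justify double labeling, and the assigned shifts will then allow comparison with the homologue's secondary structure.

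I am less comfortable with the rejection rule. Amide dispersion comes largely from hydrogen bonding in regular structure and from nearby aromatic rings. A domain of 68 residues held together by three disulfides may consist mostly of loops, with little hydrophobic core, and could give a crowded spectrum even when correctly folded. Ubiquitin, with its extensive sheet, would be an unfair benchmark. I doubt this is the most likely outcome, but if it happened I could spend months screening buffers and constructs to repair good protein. Before interpreting any crowded spectrum, I should ask whether it shows the whole protein. If the domain aggregates at 0.4 mM, its rigid core will tumble slowly and broaden out of sight, leaving mobile tails and loops that look like random coil. Gels, reverse-phase HPLC and denaturing mass analysis would break such particles apart and report clean monomer. This is only a possibility, but it is much cheaper to test than a refolding screen.

I will make both preparations as specified and send well-dispersed material to double labeling. For a clustered spectrum, I will count backbone peaks against the 67 expected, less prolines, and measure particle size by light scattering in the NMR buffer. Missing peaks or oversized particles will send me to dilution and a mild detergent, followed by a much longer HSQC. If dispersed peaks emerge, I keep the material. Only a sample that stays clustered as a monomer, with no sign of an ordered backbone, goes back for refolding and, if necessary, a new construct.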